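Vesicles containing 1–2% of the lipid PI3P suit HOPS, a yeast complex that ties membranes together. Its relative CORVET can look inactive on them, since it needs about 10%, along with the right surrounding lipids. A recipe adequate for an undemanding target can thus make a demanding one seem unable to respond at all.

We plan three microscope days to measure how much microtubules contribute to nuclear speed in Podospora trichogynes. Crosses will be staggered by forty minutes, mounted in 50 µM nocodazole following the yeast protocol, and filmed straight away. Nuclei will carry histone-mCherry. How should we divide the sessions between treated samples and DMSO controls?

That schedule assumes that an amount chosen for yeast will work in a different fungus. The 50 µM is our HOPS recipe, and Podospora may be our CORVET. With tracks left intact, treated nuclei might keep their speed, and three days would go into underestimating the contribution of microtubules.

The analogy cannot supply the dose. Podospora bundles can survive 175 µM, and clearing them at once can take about 350 µM, for unknown reasons. Because labs report differing results, give the first session to checking.

1. Make 33 mM nocodazole in DMSO, so that 350 µM brings only about 1.1% solvent.
2. Image tubulin-GFP trichogynes immediately after mounting in roughly twofold steps from 30 to 350 µM.
3. Choose the lowest dose that removes bundles.
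4. Alternate that dose with matched DMSO controls on both remaining days.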